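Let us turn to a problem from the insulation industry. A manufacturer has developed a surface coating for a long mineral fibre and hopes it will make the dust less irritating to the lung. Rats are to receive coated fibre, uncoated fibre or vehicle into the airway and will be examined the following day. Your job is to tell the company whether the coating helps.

Most of you would wash out the lungs and take fewer granulocytes as success. Yet worse injury might also lower that count, possibly because congested regions give up few cells. The evidence is slim and comes from mice, so test it in your rats. Keep some lungs from each group unwashed, fix them at the same hour, and score every lobe blind for infiltrates, early granulomas and thickening. Credit the coating when counts and tissue both improve. If counts fall while lesions stay severe, tell the company that the benefit is unproven.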